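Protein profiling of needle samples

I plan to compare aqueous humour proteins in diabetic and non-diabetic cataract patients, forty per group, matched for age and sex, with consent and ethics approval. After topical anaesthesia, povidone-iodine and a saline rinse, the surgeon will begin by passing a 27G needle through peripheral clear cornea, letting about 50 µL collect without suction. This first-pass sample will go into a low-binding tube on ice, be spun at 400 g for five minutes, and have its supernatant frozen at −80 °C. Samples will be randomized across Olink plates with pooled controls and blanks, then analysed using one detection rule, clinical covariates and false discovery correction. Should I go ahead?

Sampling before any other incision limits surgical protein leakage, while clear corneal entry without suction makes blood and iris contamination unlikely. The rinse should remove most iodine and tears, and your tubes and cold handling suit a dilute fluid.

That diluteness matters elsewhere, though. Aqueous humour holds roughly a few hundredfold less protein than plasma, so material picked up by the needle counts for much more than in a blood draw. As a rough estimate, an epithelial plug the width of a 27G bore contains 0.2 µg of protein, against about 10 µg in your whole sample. How much of that would actually reach the assay? Even this 2% assumes that the needle cuts a full plug and that every cell empties into the fluid. A fine bevel mostly parts tissue, and cellular contamination is chiefly a problem when samples sit warm or are frozen with their cells. Yours go on ice and are spun before freezing, so the remaining contribution should be small.

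Nor is there reason to expect a later sample to be better. A first pass can be inadequate when a needle must coax a trace of fluid out of solid tissue, but you are collecting 50 µL of free liquid. Once the chamber loses pressure, plasma proteins begin to leak in, possibly more in diabetic eyes, so later fluid risks adding a group bias.

Some targets will fall below detection in such a dilute sample. That mainly limits coverage, and your blanks and common detection rule will show it, while plate randomization guards against batch effects. Go ahead with the first-pass collection and analysis as you have described them.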